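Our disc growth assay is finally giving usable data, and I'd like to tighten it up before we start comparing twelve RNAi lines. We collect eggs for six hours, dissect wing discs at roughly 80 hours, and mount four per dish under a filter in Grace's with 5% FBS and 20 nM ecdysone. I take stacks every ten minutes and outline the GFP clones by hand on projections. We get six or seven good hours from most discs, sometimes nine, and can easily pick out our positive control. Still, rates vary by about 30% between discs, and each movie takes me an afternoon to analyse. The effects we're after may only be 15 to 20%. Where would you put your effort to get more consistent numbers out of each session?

I'd put the effort into tighter staging first, then automate the outlining. Growth slows through the third instar, and a six-hour lay plus differences in larval development gives you quite a spread of ages. Discard a one-hour pre-lay, collect for two hours, and rear a fixed number per vial, say 30 to 40. Better still, pick larvae within two hours of the L2 to L3 moult and dissect a set time later, which also helps with lines that develop slowly. Reserve one serum lot for the whole comparison.

Analyse the same window in every movie, such as hours one to six, so that settling and late decline don't contribute. If growth already fades within that window, pilot adenosine deaminase at about 8.3 ng/ml on sibling discs before the screen, since clearing inhibitory adenosine may keep young discs growing longer. Otherwise, leave the medium alone.

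Fit a slope to log clone area against time, use only pouch clones, and average to one value per disc. Keep the filter spacer height constant, because flattening or tilting changes projected area without any growth. If areas remain noisy, measure clone volumes from your stacks, since young discs thicken and bend, or count divisions per starting cell, provided you can resolve the cells.

For outlining, a Fiji macro that registers, smooths and thresholds the projections may be enough, with ilastik as the alternative if the GFP is uneven. Validate it against your hand-traced movies. Meanwhile, trace only every third frame, which should barely affect the slope. Also trace a few movies twice, blind, to see how much of the 30% comes from measurement.

Put a control RNAi disc in every dish, spread each line over at least three days, and include dish and day in the analysis. If your stage allows it, mounting eight discs is a cheap gain.

At 30% variation, you need about 36 discs per group to detect a 20% effect with 80% power, or 64 for a 15% effect, before correcting for twelve comparisons. Reducing variation to 20% brings that to about 16 and 29. I'd therefore rank the lines with 10 to 12 discs each, then retest the best three or four properly.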